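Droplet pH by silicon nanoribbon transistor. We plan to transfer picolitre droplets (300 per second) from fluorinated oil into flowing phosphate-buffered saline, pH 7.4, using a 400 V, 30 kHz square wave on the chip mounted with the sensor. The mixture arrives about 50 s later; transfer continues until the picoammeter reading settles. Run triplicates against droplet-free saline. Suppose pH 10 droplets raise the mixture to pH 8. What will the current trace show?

The chemical signal sets the scale here. Going from pH 7.4 to 8 makes an oxide surface more negative by roughly 20 to 30 mV, lowering the current in an n-channel ribbon and raising it in a p-channel one. Stray oil or surfactant could coat the oxide and slow that response, but with clean phase separation this should be minor.

The transfer voltage is harder to dismiss, because it also couples to the ribbon, its leads and the saline, which is both a conductor to the sensor and its liquid gate. Your drive is more than ten thousand times the signal. As a rough estimate, just 0.1 pF of stray capacitance moves 40 pC per edge, or a few microamps averaged in magnitude. Across a liquid path to ground of 100 kΩ or more, that means gate disturbances of hundreds of millivolts or greater. The picoammeter will average out some 30 kHz pickup, but the transistor and input protection are nonlinear and can rectify it into an offset, or the input may overload. The 50 s journey would separate this from the chemistry, except that you keep transferring until the reading settles, so the field is on throughout your measurement. Saline run with the field off would not control for it.

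I would therefore expect the trace to jump or turn erratic as soon as the voltage comes on, with the pH step about 50 s later obscured or distorted, and any plateau unreliable. The artefact's exact size and sign depend on your layout. Instead, transfer for about 20 to 30 s, switch off, and read the plug as it arrives, after checking that the baseline has recovered. You should then see a transient pH response, somewhat reduced by dispersion. Run droplet-free saline and pH 7.4 droplets with identical voltage timing, and calibrate with pH 8 saline with the field off.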